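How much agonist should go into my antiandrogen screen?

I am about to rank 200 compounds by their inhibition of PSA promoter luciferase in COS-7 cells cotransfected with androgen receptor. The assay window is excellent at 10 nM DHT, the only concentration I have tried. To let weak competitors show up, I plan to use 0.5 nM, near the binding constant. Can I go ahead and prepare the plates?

The hormone requirement of a reporter depends heavily on its promoter and can far exceed the binding constant. PSA in COS-7 may be practically off at 0.5 nM, leaving nothing to inhibit and your ranking mostly noise.

Evidence across labs is inconsistent, so titrate first, using vehicle and 0.5, 1, 2, 3, 5, 10, 30 and 100 nM. Fit a variable-slope curve and screen at a dose giving 50 to 80% of the maximal response. If you need low DHT, try a tandem response element reporter and verify its window at that concentration.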